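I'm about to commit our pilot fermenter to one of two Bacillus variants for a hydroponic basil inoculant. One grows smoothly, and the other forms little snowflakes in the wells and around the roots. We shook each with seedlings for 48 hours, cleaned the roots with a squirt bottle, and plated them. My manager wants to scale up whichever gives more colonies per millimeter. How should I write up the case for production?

Run one more experiment before writing it. Those snowflakes may belong to a deep root biofilm that a squirt bottle would blast off, so you could reject the better colonizer.

Colonize a dozen seedlings per variant for two days, plus a few to photograph. Replace the bottle with two unhurried dips in fresh medium, and resist removing leftover flakes. Compare pictures taken before and after dipping, since this problem is documented for just one Bacillus lineage.

Harvest six roots straight away. Move each of the other six plants into fresh medium alongside sterile basil, adding nothing else. Shake at around 90 rpm for another 48 hours, then dip and harvest the newcomers. Vortex every harvested root in 1 mL of saline with glass sand for five minutes, verify dispersal microscopically, and plate.

Compare mean log counts per millimeter within each assay. If one variant wins both, propose it. If they split and dipping visibly removes much of the coating, favor the better spreader. Confirm a benefit to growing basil before committing to production.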